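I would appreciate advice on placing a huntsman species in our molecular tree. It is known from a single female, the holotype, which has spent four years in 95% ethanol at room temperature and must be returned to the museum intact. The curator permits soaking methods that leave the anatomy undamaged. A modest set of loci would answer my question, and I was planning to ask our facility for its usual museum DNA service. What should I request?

Agree on a nondestructive DNA extraction with the curator before handling her. When expendable huntsmen are available, years in 95% ethanol need not rule out RNA, and good extracts give thousands of coding genes. That route involves grinding the whole animal, however, and your only specimen is a holotype that has to go back intact. Photograph her, use the approved soak, process an extraction blank alongside, and sequence the loci already in your tree. If the yield is too low, seek new material. Go ahead with the museum DNA service.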